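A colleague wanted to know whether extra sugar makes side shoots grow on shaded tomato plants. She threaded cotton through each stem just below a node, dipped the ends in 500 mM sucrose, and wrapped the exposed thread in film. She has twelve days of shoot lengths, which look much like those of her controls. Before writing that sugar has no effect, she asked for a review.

A cotton wick is the usual way to feed a stem, but at 300 mM and above, sugar can crystallize along it even under wrapping. Her plants may have received far less than intended, so the lengths cannot show that sugar is ineffective. Diluting the solution would leave her intended dose untested.

She should repeat the experiment at 500 mM (171 g/L), feeding through the rachis, the central stalk of the leaf at the target node. She should remove all but the two leaflets nearest the stem and immediately immerse the freshly cut rachis tip in a supported 1.5 mL tube of solution. The tip must stay submerged. After a week, she should trim off 0.5 cm and reimmerse it at once to renew the absorbing surface. An osmotic control needs the same treatment, and wick-fed cytokinin can test whether the buds can respond.

The evidence for this route comes from one rose cultivar, so she should pilot it in tomato, supplying about 3% of the sucrose as ¹³C-sucrose and checking stem enrichment against water-fed plants.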